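Whether a molecule is seen depends on the condition of the small patch that a probe recognises. Certain antibody fragments attach to isolated subunits of the HIV envelope protein, yet leave its closed three-part assembly untouched. Neighbouring subunits probably cover the patch, and a more open assembly can be bound.

Preparation can have a similar effect. One antibody finds malaria parasites on unfixed mosquito guts but can miss them entirely after paraformaldehyde treatment, probably because its folded target changes. In each case the protein is there, but unrecognised.

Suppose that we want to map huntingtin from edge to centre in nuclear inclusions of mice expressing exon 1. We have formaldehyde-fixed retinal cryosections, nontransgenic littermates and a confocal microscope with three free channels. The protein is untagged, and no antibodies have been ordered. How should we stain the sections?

The map will come from binding to protein that is both assembled and fixed, and either condition may put a site out of reach. The core resembles the closed assembly, and the sections resemble the treated guts. One antibody could therefore understate the interior and suggest an empty or sealed centre. We may not need to open the assembly or abandon fixation, however, because changing the antibody can suffice in fixed cultured cells, although in retina this remains to be tested.

Ring staining of huntingtin varies with the clone, even within the proline-rich domain, and its molecular basis is unknown. Pair a rim-labelling antibody against the mixed segment between the proline repeats with one against the pure repeats, from different hosts. Try several repeat clones, omit retrieval and stain the littermates too. Plot both signals through each centre. If one fills the other's ring, report differing epitope availability, and treat general antibody exclusion as unlikely.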